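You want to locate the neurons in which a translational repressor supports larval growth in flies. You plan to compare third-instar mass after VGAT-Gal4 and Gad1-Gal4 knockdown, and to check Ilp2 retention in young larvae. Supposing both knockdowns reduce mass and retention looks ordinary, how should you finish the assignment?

The customary move is to dismiss insulin-producing cells (IPCs) and declare the requirement GABAergic, but neither conclusion follows. Early Ilp2 retention can look ordinary when IPCs contribute to size. The documented third-instar patterns also differ: VGAT-Gal4 contains IPCs, Gad1-Gal4 lacks them, and each is only partly GABA-positive.

**Check your lines.** Combine UAS-CD8::GFP with Ilp2 staining at the onset of the size difference and in late third instar, using Ilp2-Gal4 and reporter-only controls. This reports expression only. Before dismissing unlabelled IPCs, confirm that they keep the repressor during knockdown.

**Test function.** Run Ilp2-Gal4 knockdown with and without Ilp2-lexA::VP16 and lexAOP-Gal80. Rescue distinguishes IPCs from that driver's weakly labelled nerve cord neurons. Then attempt the same subtraction in any broad driver containing IPCs, where rescue is an open question. Stain for the repressor to verify protection, and weigh males and females separately against no-RNAi and no-LexA controls.

**Assign the effect.** Credit IPCs where protection restores mass, and map other cells where a deficit survives. Reserve "GABAergic" for an effect traced to the GABA-positive subset.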